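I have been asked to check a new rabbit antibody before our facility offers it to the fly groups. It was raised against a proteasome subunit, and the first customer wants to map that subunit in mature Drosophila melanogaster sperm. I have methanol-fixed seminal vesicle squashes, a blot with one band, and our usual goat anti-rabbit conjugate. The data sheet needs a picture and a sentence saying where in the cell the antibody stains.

If I use the goat conjugate, I may end up publishing its staining pattern on the rabbit antibody's data sheet. Most goat and donkey IgG secondaries mark the base of the nucleus in these sperm, around the centriole, all by themselves. A clean blot cannot warn me of that, and borrowing a donkey conjugate is unlikely to help.

I will order an anti-rabbit alpaca VHH nanobody instead. A secondary made in chicken, which is IgY, would also do. Few products of either kind have been checked, so mine must first leave the nuclear base dark on mature sperm with the primary omitted. That slide gets the same dilution, overnight incubation at 4 °C and exposure as the real one. Spermatocytes cannot stand in, because they can look clean with a secondary that marks sperm.

The rabbit antibody is itself IgG, so I also need nonimmune rabbit IgG at equal concentration. Any spot at the nuclear base stays off the data sheet until a fluorescently tagged subunit confirms it.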